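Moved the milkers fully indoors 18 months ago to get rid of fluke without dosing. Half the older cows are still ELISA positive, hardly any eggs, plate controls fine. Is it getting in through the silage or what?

It's very unlikely to be the silage. Those older cows are most likely still positive from their grazing days. Housing stops new infection but doesn't remove existing flukes, some of which live two years or more in cattle, and antibodies linger for months after they die. Without dosing, many cows may stay positive for years. Hardly any eggs fits an old infection fading out.

To check, ask for the numerical ELISA values. Low to moderate or falling levels fit old infection, while consistently high or rising ones raise the question of new intake. Then test ten or so homebred animals that have never grazed, are over six months old and eat the same forage. Cows that tested negative a couple of months after housing will also do. If they're negative, your plan is working. If any are confirmed positive, look first at fresh-cut grass, then hay or poorly fermented bales from wet fields, and any turnout of dry cows. Properly fermented silage kills the cysts.

Otherwise, carry on and follow bulk milk antibody every three to six months, expecting a slow fall as the older cows leave. Test incoming heifers if they still graze, since they can keep the figure up. For any cow that's thin or milking poorly, run a coproantigen test and talk to your vet about treating her at drying off if it's positive, minding the milk withdrawal rules.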